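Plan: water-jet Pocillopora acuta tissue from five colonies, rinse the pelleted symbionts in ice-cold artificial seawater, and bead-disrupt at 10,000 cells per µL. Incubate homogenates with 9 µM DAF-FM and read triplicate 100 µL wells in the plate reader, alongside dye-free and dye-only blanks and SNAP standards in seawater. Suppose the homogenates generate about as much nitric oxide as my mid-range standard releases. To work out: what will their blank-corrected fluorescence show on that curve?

I start with what is in each well. At 10,000 cells per µL, 100 µL holds the contents of a million symbionts. Taking roughly 2 pg of chlorophyll a and 1 pg or more of peridinin per cell, I get about 20 µg/mL and at least 10 µg/mL respectively. That is a visibly brown liquid, whereas the standards are clear.

The DAF-FM product is excited near 495 nm and emits near 515 nm, and peridinin absorbs strongly at both. With the other pigments, I roughly estimate an absorbance of 1 to 2 per centimetre at each wavelength. Over a depth of about 0.3 cm, that gives 0.3 to 0.6 for light going in and a similar amount coming out. Averaged through the well, only around a third to a half of the fluorescence would be recovered, with debris adding scatter. The dye-free blank subtracts autofluorescence and the dye-only blank subtracts dye background, but neither restores absorbed light.

I also wonder whether the dye runs out. There is 0.9 nmol per well, which should suffice if the standard lies on the linear part of the curve. Competition matters more, because thiols, haem proteins and superoxide in the homogenate can intercept nitric oxide or the intermediates that react with the dye. I cannot size that as well, but it would most likely lower the signal further.

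I therefore expect the homogenates to read well below the mid-range standard despite equal production, at roughly a third to a half of its value and possibly less. I would build the SNAP curve in each colony's homogenate by standard addition, and check a dilution series. Spiking preformed fluorescent product into homogenate and seawater would measure the optical loss separately. Without that correction, paler colonies could appear to make more nitric oxide simply because more light escapes.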